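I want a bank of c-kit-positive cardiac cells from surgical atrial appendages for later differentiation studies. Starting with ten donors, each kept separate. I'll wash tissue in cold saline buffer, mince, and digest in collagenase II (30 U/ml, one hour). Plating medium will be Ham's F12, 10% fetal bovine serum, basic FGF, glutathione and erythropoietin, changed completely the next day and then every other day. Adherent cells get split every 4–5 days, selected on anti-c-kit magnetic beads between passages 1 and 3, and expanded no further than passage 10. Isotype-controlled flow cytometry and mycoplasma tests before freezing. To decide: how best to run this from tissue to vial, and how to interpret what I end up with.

Let's imagine the vials pass flow and mycoplasma testing but contain the wrong cells. An isotype control can't tell us which cell carries genuine c-kit, and many positive cells in fresh atrium are mast cells. Could they dominate our bank? They would have to survive complete medium changes and repeated splitting, then keep pace with dividing cells. Mature mast cells adhere poorly, divide little and depend on stem cell factor, which we aren't adding, so substantial carryover is unlikely. CD45 and tryptase staining can confirm that.

We could also select a positive population that drifts during expansion. That is plausible, but flow just before freezing would reveal it, provided we test each lot.

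So we can run the plan as written. We process tissue promptly, keep cultures subconfluent, and select at passage 1 or 2 once numbers allow, detaching gently to preserve the epitope. We freeze early, ideally by passages 4–6, in 10% DMSO at about 1 °C per minute, store in nitrogen vapour, and recheck a thawed vial per donor.

We should end up with culture-expanded, c-kit-enriched atrial cells, probably stromal in character, with CD31 staining identifying any endothelial share. That is a suitable bank for differentiation studies, although c-kit alone establishes neither stemness nor an ability to make cardiomyocytes.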